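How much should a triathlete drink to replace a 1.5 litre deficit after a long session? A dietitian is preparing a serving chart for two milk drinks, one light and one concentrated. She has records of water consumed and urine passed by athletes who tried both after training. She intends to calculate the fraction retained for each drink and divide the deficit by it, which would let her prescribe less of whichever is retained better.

Start from where swallowed water goes. Intake W, which is drink mass minus solids, leaves as urine U, as sweat and breath E, or in stool of mass S and water fraction f. What remains is:

R = W − U − fS − E.

Her fraction, (W − U)/W, therefore exceeds R/W by (fS + E)/W. Under matched conditions E should be similar for both drinks, but S need not be. Concentrated milk can be malabsorbed after exercise without any known lactose intolerance, and unabsorbed sugar keeps water in the bowel. At equal intake, its true advantage is urine saved minus extra stool water, which may be zero or negative.

Dividing by an inflated fraction makes the serving too small. She should weigh stools with each drink for at least four hours, ask about later diarrhoea, and calculate each athlete's R using f from 0.75 to 0.90. The water needed is then roughly 1.5 litres ÷ (R/W). This holds only near the tested dose, because larger servings add carbohydrate, so she should test the proposed serving before printing the chart.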